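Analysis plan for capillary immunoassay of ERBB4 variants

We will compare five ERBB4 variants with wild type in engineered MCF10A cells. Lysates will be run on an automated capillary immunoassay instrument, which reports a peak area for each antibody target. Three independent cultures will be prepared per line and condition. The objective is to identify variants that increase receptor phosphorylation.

The primary comparison will use cells grown for eight days without EGF in 10% serum, both with and without 50 ng/mL neuregulin-1β. Overnight starvation and a 10-minute ligand pulse can leave activating variants at wild-type phosphorylation in these cells, and changing the detector cannot recover a difference that is absent from the lysate. Any match obtained that way will be entered as "undetermined".

All lines will be at early, matched passages, with S303F as the positive control. We will record peak areas for phospho-ERBB4, total ERBB4 and a loading protein within their linear ranges. Phospho/loading and phospho/total values will each be divided by the wild-type value for the same medium. An elevated phospho/total value will support greater activation per receptor, whereas proportional increases in both ERBB4 peaks will point to abundance. Parallel plates will provide growth, calculated as day 8 over day 0 viability relative to wild type.

Runs in which S303F does not exceed wild type will be repeated. In the remaining runs, variants showing no difference will be reported as "not detected in this model".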